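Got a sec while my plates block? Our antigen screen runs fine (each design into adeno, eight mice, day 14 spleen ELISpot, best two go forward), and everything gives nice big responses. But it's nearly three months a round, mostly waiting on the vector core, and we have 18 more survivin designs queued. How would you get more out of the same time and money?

I'd take the vector core out of the first round: screen all 18 as plasmid DNA and make adeno only from the best three or four. If everything gives big responses, your current screen may also be near its ceiling, so a weaker immunisation could separate the designs better.

Use your shuttle plasmids if they carry the full expression cassette. Make endotoxin-free preps and check expression by transfection and western first, remembering that deliberately unstable designs will look faint. Then give five mice per design 25 to 50 µg intramuscularly with electroporation on days 0 and 14, and run the ELISpot around day 24 to 28. Without an electroporator, use 100 µg and expect more scatter. That's about six weeks, and you can stagger two batches a few days apart, each with empty vector and the same reference design.

The catch is that DNA and adeno won't always rank designs alike, and survivin may be weak as DNA. Pilot three or four designs you've already tested while you prep the rest, to check that you get measurable responses. Use the screen to drop clear losers, and pick finalists that differ in mechanism.

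If DNA is too weak, try 1.5 µg of mRNA in lipid nanoparticles as an intramuscular prime and boost, if affordable. Otherwise ask the core for small-scale adeno preps of all 18 in parallel, or rescue them yourselves and use a purification kit, matching doses by infectious titre. That's also the better route if the designs differ in something specific to the vector.

For the adeno round, try an existing vector at 10^7, 10^8 and 10^9 particles now, and compare finalists at a dose giving roughly half the maximum response. Even diluted adeno can hide an advantage, possibly because each transduced cell still makes ample antigen, so let a reproducible DNA or mRNA win break a tie. Add a peptide titration and, if you have a suitable line, tumour cell recognition, since the biggest spot count needn't mean the most useful T cells. And book the core slot today, so the queue runs down while you screen.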